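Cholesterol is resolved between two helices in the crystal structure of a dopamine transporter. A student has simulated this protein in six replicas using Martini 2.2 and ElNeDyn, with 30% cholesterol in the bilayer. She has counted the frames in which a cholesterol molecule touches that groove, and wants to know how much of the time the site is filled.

Her count averages over every shape the groove takes. Because the network holds only the backbone, a core-facing side chain can flip outward unnoticed. With native fraction f,

p = f·p_native + (1 − f)·p_flipped.

As f approaches zero, even agreeing replicas measure only the altered groove. She should therefore obtain f by comparing side-chain orientations with the crystal structure. Flips are not guaranteed, but if one persists where experimental structures and atomistic runs stay inward, she should restart with that residue restrained inward throughout production, then recount.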